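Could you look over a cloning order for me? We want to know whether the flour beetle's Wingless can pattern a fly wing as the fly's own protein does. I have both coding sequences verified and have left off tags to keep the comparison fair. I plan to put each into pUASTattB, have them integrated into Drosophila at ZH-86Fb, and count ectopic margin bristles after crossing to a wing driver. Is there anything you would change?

Move both genes into an attB UAS vector with gypsy insulators flanking the cassette, keeping your shared site. In pUASTattB, untagged fly Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill injected animals without Gal4, probably because the hsp70 promoter leaks. Extra embryos, diluted DNA and cooler rearing may all fail where insulation can yield lines.

Some labs do get functional Wg lines with pUASTattB, and the risk for beetle Wingless is an extrapolation. Check by injecting a harmless control alongside both constructs. If either Wnt selectively kills larvae or pupae, redesign it before reinjecting.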